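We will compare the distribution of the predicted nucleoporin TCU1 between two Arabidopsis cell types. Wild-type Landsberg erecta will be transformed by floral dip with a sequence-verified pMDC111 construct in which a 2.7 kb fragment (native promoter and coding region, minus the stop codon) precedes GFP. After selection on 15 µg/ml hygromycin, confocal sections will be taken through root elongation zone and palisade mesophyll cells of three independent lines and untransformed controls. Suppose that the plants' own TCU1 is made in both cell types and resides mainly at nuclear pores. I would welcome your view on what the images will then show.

The main question is whether tagged TCU1 can find enough pore sites in plants that still make their own protein. As rough estimates, a nucleus 7 µm across has 150 µm² of envelope and 2,000 to 3,000 pores. At 16 to 48 copies per pore, that gives around 100,000 sites. The native promoter should supply the fusion at about one to a few times the endogenous level. Since both forms are present as pores assemble during growth, even slow subunit exchange would not exclude it, and it could occupy about half the sites.

Those sites can saturate, leaving surplus fusion elsewhere. However, 50,000 molecules in an optically blurred shell 0.3 µm thick occupy about 45 µm³, giving roughly 1,000 per µm³. An equal surplus spread through 1,000 to 3,000 µm³ of cytoplasm and nucleoplasm gives only 20 to 50 per µm³. Erasing the rim would therefore take an excess of some twentyfold or more, which is unlikely across three native-promoter lines. GFP maturation, taking up to about an hour, is also fast compared with the many hours that cells take to reach and cross the elongation zone.

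Detection is the other limit, especially in mesophyll, where chloroplasts crowd the nucleus. Roughly ten to twenty GFP molecules per pore, with several pores in each focal spot, give a modest but workable signal. Chlorophyll emits mainly beyond 650 nm, so collection at about 500 to 530 nm excludes most of it, and the untransformed plants reveal the remainder.

The images should therefore show a thin, possibly beaded fluorescent ring at the nuclear periphery in both cell types, absent from controls, with at most weaker diffuse signal. Grazing sections will show patches of envelope. Root nuclei will probably be clearer and brightness will vary among lines, but the distribution should be essentially the same.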